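A hasty reader of a wastewater report takes a minor viral lineage with a tight confidence interval to be real. But if the software allows each lineage only one mutation pattern, it must explain the extra mutations in circulating genomes by altering the proportions, sometimes adding lineages that are absent.

A surgical microscope has a related problem. Lamp light leaking through its filter can make the spectral background slope upward. A fit that permits only downward slopes passes some of that light into its tumour-marker estimate, probably understating faint signals. In both cases, a faulty assumption changes the reported amount.

Exercise.

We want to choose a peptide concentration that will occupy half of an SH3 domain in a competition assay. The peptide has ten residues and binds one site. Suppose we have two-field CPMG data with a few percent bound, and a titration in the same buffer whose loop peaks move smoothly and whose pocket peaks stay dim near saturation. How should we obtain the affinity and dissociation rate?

Solution. The customary dispersion fit has its own rigid assumption: free and bound protein share one relaxation rate, R2. That corresponds to the single mutation pattern or the downward slope, while the bound population, pB, is the amount that gets distorted.

Dim pocket peaks, if residual free-bound broadening cannot explain them, suggest exchange among bound conformations. Even a small, weak ligand can raise bound R2 this way. The equal-R2 fit then lowers pB and can inflate Kd about tenfold while returning correct shift differences. We would add far too much peptide.

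Take Kd from the fast-exchanging titration peaks instead. With total site and peptide concentrations P and L, calculate S = P + L + Kd and fix pB = [S − √(S² − 4PL)]/(2P). Fit both fields with separate free and bound R2 values and one shared exchange rate, kex, then calculate koff = (1 − pB)kex.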